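Kinase-dead mutants can lose more than catalysis. In a protein kinase C, two substitutions at the catalytic aspartate both abolish activity and largely preserve priming phosphorylation, yet behave differently. As purified protein, the asparagine mutant binds ATP over 1,000-fold more weakly than wild type, and the histidine mutant about 100-fold. In cultured glioma cells, the histidine mutant follows wild type in activation-induced dephosphorylation, degradation and detergent partitioning, while the asparagine mutant responds more slowly and stays detergent-soluble. Failed rescue by one mutant therefore does not show that a function requires catalysis.

For this kinase, histidine is the best bet for preserving non-catalytic functions, with asparagine as the comparison. Results differ between labs, so anyone inferring a catalytic requirement should check in their own system. Compare rescue by empty vector, wild type and two inactive mutants at matched, near-endogenous protein levels in cells lacking the kinase.

The likely reason the mutants differ is that the asparagine mutant binds too little ATP to hold a partner-binding conformation, although the side chains could alter shape or partner binding directly.

Expect the histidine mutant to mimic or exaggerate wild type's effects on transcription, and the asparagine mutant to diverge. This is not a like-for-like comparison, because lower levels of the asparagine protein could also be responsible.

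This holds for PKCα D463H and D463N, purified or overexpressed in U87MG cells. The alleles also differ in knock-in mice, where the histidine mutant causes tumors, so it is not a neutral control. Check before relying on histidine in other kinases. A single mutant remains fine as a negative control in an activity assay.

To characterize your mutants, titrate ATP. For microscale thermophoresis, workable conditions are 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold serial dilutions of ATP. Estimate occupancy as [ATP]/([ATP] + Kd), neglecting ADP competition. A workable test of regulation in cells is to follow dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA.

If either mutant rescues, catalysis is dispensable in that setting, but look for effects exceeding wild type, since a gain of function could bypass a normal requirement. If only wild type rescues, measure ATP binding, then try acute inhibition, remembering that ATP-competitive inhibitors can also alter conformation.

By default, compare two inactive substitutions at matched protein levels, and give most weight to the one regulated like wild type.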